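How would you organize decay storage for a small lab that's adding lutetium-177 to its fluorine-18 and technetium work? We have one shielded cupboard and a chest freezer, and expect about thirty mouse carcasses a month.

I'd separate waste by half-life. Keep fluorine-18 and technetium together in the cupboard for three days after closing each container, and give lutetium its own monthly bins, shielded with a few millimeters of lead.

Double-bag lutetium carcasses and freeze them in monthly boxes labeled with activity and closing date. Ten half-lives is 67 days, so allow room for about 120 mice. Bedding will be bulkier and may need another locked store. Before disposal, survey everything unshielded against your license's release criteria, since therapy doses can need longer.

Buy no-carrier-added lutetium if you can. Carrier-added material contains lutetium-177m, whose 160-day half-life may rule out decay storage, so agree on a disposal route with your radiation safety officer before ordering.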